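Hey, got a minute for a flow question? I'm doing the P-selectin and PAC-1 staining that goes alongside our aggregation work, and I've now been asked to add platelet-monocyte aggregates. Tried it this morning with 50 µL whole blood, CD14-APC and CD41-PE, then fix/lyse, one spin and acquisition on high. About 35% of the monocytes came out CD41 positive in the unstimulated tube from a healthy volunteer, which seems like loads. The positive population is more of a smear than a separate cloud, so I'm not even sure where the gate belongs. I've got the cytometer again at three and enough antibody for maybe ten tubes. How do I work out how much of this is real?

Much of that is probably coincidence (free platelets passing the laser alongside monocytes) plus handling activation. Healthy donors usually give about 5 to 15%.

Use fresh citrated blood after a discard tube, stain within ten minutes for 15 minutes, then fix/lyse without spinning. Run four tubes:

- Use CD14 plus a PE isotype to set the gate. Smears are normal, as platelet numbers per monocyte vary.
- Run unstimulated blood on high, low, then diluted fivefold on low. Any drop reflects coincidence.
- Add 10 mM EDTA before staining to disrupt P-selectin binding and estimate background.
- Add 20 µM TRAP as your positive control.

Collect at least 1,000 monocytes each. The unstimulated excess over EDTA, both diluted on low, approximates real aggregates. If it stays high, redraw and fix immediately to check for handling activation.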